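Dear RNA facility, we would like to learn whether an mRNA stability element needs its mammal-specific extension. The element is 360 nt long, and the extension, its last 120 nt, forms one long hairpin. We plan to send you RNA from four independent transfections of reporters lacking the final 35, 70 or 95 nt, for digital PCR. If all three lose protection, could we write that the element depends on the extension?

Dear colleagues,

Your claim concerns a whole region, but each construct removes only a portion. Such designs confuse the loss of something useful with the creation of something harmful. In protein mapping, for instance, a string of truncations can be dead while a longer deletion regains some function, perhaps because it clears away a misfolded scrap.

Your constructs would carry 85, 50 or 25 nt of broken hairpin, which might pair with the conserved core and disable it. You could then report an evolved dependence that doesn't exist.

Even three matching failures would leave the requirement unresolved. Please add deletions of 120, 127 and 135 nt and one through the next domain, together with full-length and no-element controls. We will report (construct − no element)/(full length − no element). If protection returns, the extension is dispensable in this reporter. If it never does, your claim is better supported. Either way, define the element by the shortest construct that reproducibly works.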